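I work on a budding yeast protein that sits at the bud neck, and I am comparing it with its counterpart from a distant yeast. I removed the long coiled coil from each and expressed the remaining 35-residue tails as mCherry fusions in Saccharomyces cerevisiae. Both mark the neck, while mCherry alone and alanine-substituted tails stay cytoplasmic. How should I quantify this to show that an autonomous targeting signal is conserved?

First establish that each tail reaches the neck on a strictly monomeric tag. Weak association between mCherry molecules could replace the missing coiled coils and make both tails look autonomous. Your alanine mutants show only that the sequences are necessary. This concern rests on limited bacterial evidence, so it needs checking in yeast.

Put each tail on three superfolder GFP variants with the same linker and orientation: monomeric V206K, dimerizing V206A and dimerizing N149Y. Include all three free tags, and confirm that both full-length proteins localize with V206K. Use a blot to check integrity and comparable abundance, because higher concentrations favor weak association.

For each strain, score roughly 100 fluorescent cells at comparable bud stages in each of three cultures, and calculate the fraction with neck signal.

Neck signal with V206K supports autonomous targeting, although the tail might pair by itself. Signal with only the two dimerizing variants, given diffuse free tags, means the tail is sufficient when dimerized. Check that by adding a leucine zipper to the V206K fusion. Signal unique to mCherry remains an unexplained tag effect.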